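Thimerosal, a vaccine preservative, stays in the liquid when a sample is centrifuged and follows it onto an antibody assay plate. There it lowers the signal, possibly by damaging the assay's proteins. Because this competitive test interprets less signal as more antigen, preservative-free standards can exaggerate potency.

USER II, an enzyme mix, opens hairpin-shaped DNA adapters for sequencing. It cuts free adapter readily in buffer, yet cuts little product in a completed joining reaction. Some unidentified leftover probably inhibits it, since purifying the DNA restores cutting.

In both, the clean reference lacks something that travels with the real sample.

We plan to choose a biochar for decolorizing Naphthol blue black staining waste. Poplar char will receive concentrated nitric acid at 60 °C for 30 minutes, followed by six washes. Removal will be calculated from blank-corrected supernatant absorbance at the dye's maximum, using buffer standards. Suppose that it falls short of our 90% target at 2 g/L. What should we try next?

Here too the reference escapes whatever the sample collects, so their responses may differ.

| Part | Vaccine | DNA | Biochar |
|---|---|---|---|
| Passenger | Preservative | Unknown | Soluble fragments |
| Reference | Preservative-free standard | Free adapter | Dye in buffer |
| Likely overestimate | Potency | Cleavage | Removal |

True removal may thus be even poorer, and adding char could improve the number partly by adding fragments. Nitric-oxidized biochar can shed these after repeated washes. They apparently bind dye, displacing its band about 35 nm toward the red, which a char-only blank cannot correct. Unlike the DNA cleanup, removing them could also remove the dye you need to count.

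Before changing the dose:

- Shake 2 g/L char in dye-free buffer for the same time and centrifuge. Brown liquid is a warning.
- Compare blank-corrected spectra of test supernatant and dye-spiked leachate with buffer standards.
- If shape or response differs, withhold the percentage. Try gentler oxidation, such as peroxide/sulfuric acid, and repeat these checks on the new char.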